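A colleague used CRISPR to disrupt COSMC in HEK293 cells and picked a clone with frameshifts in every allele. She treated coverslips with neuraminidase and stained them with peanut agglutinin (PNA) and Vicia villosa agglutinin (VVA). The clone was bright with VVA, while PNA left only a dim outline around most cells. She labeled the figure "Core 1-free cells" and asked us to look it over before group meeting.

The label claims too much. That dim outline is probably real Core 1, because COSMC2, once presumed a pseudogene, appears to chaperone the synthase C1GALT1 inefficiently even when COSMC is completely gone. This explanation rests on lectin staining, so she should test it. She should image her clone beside a C1GALT1 knockout of the same line, both neuraminidase-treated, at a longer matched exposure. Staining above that control supports residual Core 1, and its loss after also deleting COSMC2 implicates the backup. Meanwhile, the label should read "Core 1 strongly reduced."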